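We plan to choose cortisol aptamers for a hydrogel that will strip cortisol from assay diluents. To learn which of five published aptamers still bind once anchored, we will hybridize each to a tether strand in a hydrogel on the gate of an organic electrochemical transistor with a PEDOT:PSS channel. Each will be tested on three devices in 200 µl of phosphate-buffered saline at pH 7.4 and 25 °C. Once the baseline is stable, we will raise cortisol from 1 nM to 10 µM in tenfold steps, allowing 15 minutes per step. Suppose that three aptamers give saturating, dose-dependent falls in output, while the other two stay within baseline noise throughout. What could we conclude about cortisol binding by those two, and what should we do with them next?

The tempting reading is that the two silent aptamers no longer bind once anchored. That follows only if binding must change the transistor's output.

A general failure of the platform or of cortisol delivery is unlikely, since three aptamers respond in the same gel format and buffer on the same schedule. Isolated device faults are unlikely across three devices each. Exhaustion of cortisol would not readily explain silence either, because it would itself require substantial uptake. Affinity too weak to register at 10 µM remains possible, as does disruption of folding by the tether or the magnesium-free buffer.

The link between binding and signal, however, is not assured. Cortisol is uncharged, so its capture adds no charge at the gate. A response most plausibly arises when binding rearranges the charged aptamer or displaces it from its tether, altering gate potential or capacitance. An aptamer that is already folded could bind tightly with little rearrangement and give a flat trace. The three responders do not exclude this, because structural switching is specific to each aptamer and its attachment. The distinction matters because a stripping gel needs only capture, and a silent binder could be the best candidate.

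The supported conclusion is that these two produce no detectable signal in this format, while their binding remains undetermined. Both should be retained and tested directly by incubating the tethered-aptamer gels in the intended diluent and measuring the cortisol left in solution by mass spectrometry, with the three responders alongside. A scrambled-sequence gel should control for nonspecific partitioning, and anchored aptamer should exceed both the cortisol concentration and the expected dissociation constant so that useful binding gives visible depletion.

Selection should then rest on cortisol removal. There is high confidence that the flat traces do not justify rejection, but no sound basis yet for predicting whether either aptamer will pass.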